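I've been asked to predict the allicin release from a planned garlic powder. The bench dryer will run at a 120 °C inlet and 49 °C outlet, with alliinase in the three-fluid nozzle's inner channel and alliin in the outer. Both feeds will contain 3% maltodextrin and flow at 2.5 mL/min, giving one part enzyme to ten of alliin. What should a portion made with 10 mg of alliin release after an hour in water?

Before doing the arithmetic, I notice that the reactants first meet in the spray, where they have about a second together in water. Separate feeds needn't stay separate for that long. In a shrinking droplet, large molecules tend to collect at the surface, which sets first, while small ones can diffuse towards the centre, which dries last. A catalyst placed centrally may therefore receive its substrate while it can still work.

That is probably what happens with alliinase in the core. Any alliin it converts there becomes unstable allicin too early to be useful. At 0.46 mg per mg, my ceiling is 4.6 mg, but this layout yields over 20% less than the opposite one. I should expect less than about 3.7 mg, and anyone seeing that figure could easily blame heat damage. Yet alliinase keeps nearly all its activity when dried mildly in maltodextrin, so it has little need of shelter.

I'll send that estimate with a recommendation to swap the lines: alliin inside, alliinase outside, other settings unchanged. As a benchmark, I'll dry each ingredient separately and blend them at matching loadings. After an hour in water, a good co-dried powder should equal the blend. If it falls short, I'll add fresh enzyme to the solution. Recovery would mean too little active enzyme, while no recovery would send me to check the connections and moisture exposure.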